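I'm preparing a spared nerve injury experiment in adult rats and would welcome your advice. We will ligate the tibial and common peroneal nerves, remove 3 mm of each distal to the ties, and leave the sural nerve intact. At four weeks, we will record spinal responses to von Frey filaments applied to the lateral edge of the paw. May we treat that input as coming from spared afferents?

You may. Reconnection is a concern after a rat's L5 spinal nerve is ligated and cut: axons skirt the tie, carry sciatic signals within two weeks, and enter the paw at three to four. That model calls for verifying that L5 is disconnected, or severing the stump and all new growth again just before recording.

You are doing spared nerve injury with 3 mm removed, and after that operation the regrowth ends in a neuroma instead of reconnecting. Go ahead with your four-week recordings and assign the lateral paw input to spared afferents.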